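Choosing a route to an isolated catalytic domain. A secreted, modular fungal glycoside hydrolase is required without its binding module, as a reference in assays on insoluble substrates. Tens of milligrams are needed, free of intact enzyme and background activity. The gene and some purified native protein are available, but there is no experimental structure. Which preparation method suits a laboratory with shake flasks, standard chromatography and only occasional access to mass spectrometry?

Express the catalytic domain from a truncated gene, omitting both the binding module and the linker, and secrete it from Pichia pastoris. This excludes intact enzyme by design, and the host has little background activity on most plant polysaccharides. Tens of milligrams from a few litres of shake flask culture is realistic, although yields depend on the protein.

Set the boundary using an AlphaFold model and an alignment with crystallised family members. Make two or three constructs ending about two to ten residues beyond the folded domain, preserving every predicted disulfide and the whole terminal helix or strand, since a tight cut may cost stability. Simply cutting next to the binding module leaves the linker, which can alter adsorption to cellulose and lignin. Leave the protein untagged or make the tag removable for the same reason.

A leftover glycosylated linker can also lower activity on biomass and exaggerate the module's benefit, though some linkers are neutral or helpful. If you are measuring that benefit, check by making a small batch with the linker retained and comparing the molar doses both truncations need for the same yield on your insoluble substrate.

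Screen about ten clones per construct on a soluble substrate, then induce the best in baffled flasks at 20 to 28 °C with 0.5 to 1% methanol daily for three to five days. Purify by ion exchange or hydrophobic interaction, followed by size exclusion, using resin that has never seen the native enzyme. Process an empty-vector culture alongside, and test it for the full duration of your insoluble substrate assay.

Accept the product if its molar activity on a small soluble substrate and its stability at assay temperature at least match the native protein. Check glycosylation by SDS-PAGE with and without Endo H, and save mass spectrometry for the final deglycosylated batch. Make the full-length comparator in the same host so that glycosylation is comparable.

If Pichia gives poorly active or heavily glycosylated protein, as often happens with GH7 cellobiohydrolases, switch to a low-background Aspergillus or cellulase-deleted Trichoderma strain. Limited papain digestion is the better choice when expression fails and native protein is plentiful. Start at 1:50 to 1:100 papain to protein by mass, follow a time course by gel, stop with E-64 and repurify. Expect ragged ends, and remove residual intact enzyme rigorously, since a few percent can noticeably inflate a weak core's activity on insoluble substrates.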